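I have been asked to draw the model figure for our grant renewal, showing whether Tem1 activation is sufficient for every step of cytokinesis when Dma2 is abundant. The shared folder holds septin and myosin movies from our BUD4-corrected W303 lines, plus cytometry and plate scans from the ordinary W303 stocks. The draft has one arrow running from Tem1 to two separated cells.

That arrow joins results from different genotypes. Hyperactive Tem1 can clear septins and support growth with either BUD4 allele, while restoring division by cytometry only with the native truncation. Our filmed cells may never have separated on time. Repeating everything in corrected lines alone would hide the fuller rescue.

I need control, DMA2, TEM1 and double strains with each allele. After checking the block in both backgrounds, I will tabulate clearance, constriction, 1C recovery and growth individually. Then I will draw one panel per allele, each showing only the steps rescued there.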